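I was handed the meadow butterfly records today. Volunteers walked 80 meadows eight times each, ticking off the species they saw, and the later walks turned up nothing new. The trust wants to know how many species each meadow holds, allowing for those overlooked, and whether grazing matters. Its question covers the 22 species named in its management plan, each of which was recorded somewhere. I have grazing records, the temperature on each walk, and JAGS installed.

Ordinarily I would fit a multispecies occupancy model and run it until R-hat settles, a routine that can fail when the model also estimates how many species were never seen. With data augmentation and a Beta(0.001, 1) inclusion prior in JAGS, nearly complete surveys can leave the inclusion indicators almost frozen. R-hat for total richness may then exceed 1.5 or be infinite, even after long runs. Sparse surveys generally escape that, though their totals are wide and often inflated.

Eight walks in 80 meadows sounds like the troublesome case. But the trust is asking about 22 named species, all known to be present. I have no unknown total to estimate and no inclusion indicators to get stuck. The ordinary routine is right.

1. I will arrange the detections by meadow, walk and species, adding no all-zero species.

2. For each species and meadow, I will model presence as z ~ Bernoulli(ψ), with grazing predicting logit ψ. Each observation is y ~ Bernoulli(zp), with temperature predicting logit p. I will use only walks within that species' flight season.

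3. Species coefficients will come from community normal distributions. I will standardize continuous predictors and give the logit-scale community means normal priors with a standard deviation of 2.25, which is a JAGS precision of about 0.2.

4. I will run three chains from different parameter values, starting z at one wherever the species was seen. After burn-in, I will check traces, effective sample sizes and R-hat, extending the run if needed.

5. I will compare detection counts simulated from the fit with the real ones, and see whether reasonable changes to priors or predictors alter the conclusions.

6. Within each draw, I will sum z over the 22 species for each meadow. The trust gets those counts and the grazing effects, with credible intervals.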